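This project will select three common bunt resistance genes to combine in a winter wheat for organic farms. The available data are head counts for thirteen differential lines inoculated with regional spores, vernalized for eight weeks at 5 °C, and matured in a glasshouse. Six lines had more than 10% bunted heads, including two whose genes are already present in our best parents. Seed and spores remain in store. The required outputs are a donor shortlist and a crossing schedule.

Donor eligibility will rest on field incidence. Long, constant chilling followed by indoor growth can take useful genes over the 10% cutoff, so filtering on the existing counts could cost years of needless backcrossing. All six failures will enter the analysis as unconfirmed.

All differentials, with susceptible and resistant checks, will receive the stored spores at 0.75 g per 100 g of seed. They will be sown outdoors in two successive autumns, in soil at 5–10 °C, using two randomized blocks and about 140 plants per plot.

The endpoint is the percentage of heads with any bunted spikelet. Passes will be accepted only where the susceptible check reaches 50%. Genes exceeding 10% in both seasons will be excluded, and borderline or discordant cases will be resown.

Genes failing only under glass will remain eligible, flagged and combined with other effective genes. Evidence on which genes are sensitive is limited, so we will compare settings line by line without a common correction factor.

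Initial crosses will include both preferred parents. The final three genes will be chosen after the second harvest.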